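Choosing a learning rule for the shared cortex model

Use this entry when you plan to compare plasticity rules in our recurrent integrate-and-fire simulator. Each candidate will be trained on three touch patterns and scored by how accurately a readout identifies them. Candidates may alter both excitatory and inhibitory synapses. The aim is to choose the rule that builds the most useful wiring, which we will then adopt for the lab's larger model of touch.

Each score arises from both a rule's detailed weight changes and its shift in overall inhibition. For easy three-stimulus classification with inputs strongly favoring plasticity, increased inhibition alone reproduces nearly all the improvement. Ranking by raw gain can therefore reward a simple shift in balance. Ranking by loss after freezing and shuffling also misleads, since that can erase decoding even when random wiring would suffice.

1. Record each rule's starting and ending g, because rules may reach different balances. Divide inhibitory by excitatory strength, each calculated as mean weighted peak conductance × decay time × absolute rest-to-reversal difference.
2. Give each rule its own control by sampling fresh starting weights and scaling inhibition by ending g/starting g. Disable plasticity so that nothing is learned.
3. Test initial, trained and control networks on identical inputs, with new readouts, held-out trials and several seeds, so that the comparison is fair.
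4. Where a large gap remains, also match connection-type means and evoked rates, irregularity and synchrony, since these may differ too.
5. Shortlist rules that still beat their controls, and examine arrangement, weight distribution and ongoing plasticity before crediting their wiring.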